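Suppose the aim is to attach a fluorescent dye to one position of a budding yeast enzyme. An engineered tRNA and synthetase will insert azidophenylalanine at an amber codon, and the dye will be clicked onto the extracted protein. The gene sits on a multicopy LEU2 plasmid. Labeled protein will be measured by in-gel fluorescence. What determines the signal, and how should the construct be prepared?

Each fluorescent molecule arises from one successful amber insertion, so extra dye cannot make up for poor incorporation. Insertion also depends on the vector: in yeast, a leucine tRNA gene beside LEU2 in pESC-LEU greatly reduces incorporation of the cross-linker Bpa, going by bench experience alone. Azidophenylalanine is untested, so treat the gene as a suspect. Look for it upstream of LEU2 and, if present, remove it by inverse PCR. Compare one amber construct on both backbones, with and without azidophenylalanine. Adopt the deletion if it raises amino-acid-dependent signal or lowers readthrough, and keep the original if both work equally.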